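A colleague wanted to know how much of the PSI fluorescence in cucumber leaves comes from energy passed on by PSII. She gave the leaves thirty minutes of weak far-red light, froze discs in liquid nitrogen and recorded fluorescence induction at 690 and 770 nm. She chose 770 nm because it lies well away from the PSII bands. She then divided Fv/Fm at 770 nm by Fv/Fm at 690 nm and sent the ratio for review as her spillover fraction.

This ratio probably overstates spillover, because it counts direct PSII light as transferred energy. In frozen leaves, PSII emission behaves as a long tail that outlasts the PSI band. Contamination is lowest near 750 nm and is climbing again by 770 nm. A PSII share of 15% would inflate a true fraction of a quarter to more than a third.

She should repeat the work on fresh, replicated discs, recording the Fm spectrum and R = Fv/Fm at 690 nm and every 10 nm from 730 to 780 nm. Her PSI channel belongs wherever R is lowest.

Some PSII light remains even there. To estimate its share, γ, she should fit the 730–780 nm values by least squares for a, b and RI, the Fv/Fm of pure PSI:

R(λ) = γR690 + (1 − γ)RI, where γ = (a + bλ)/Fm(λ).

The fit must reproduce the trough, with RI below every R and γ between zero and R/R690. Spillover is then S = (R/R690 − γ)/(1 − γ). Because γ is inferred, she should also show S for γ from 0 to 0.20.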